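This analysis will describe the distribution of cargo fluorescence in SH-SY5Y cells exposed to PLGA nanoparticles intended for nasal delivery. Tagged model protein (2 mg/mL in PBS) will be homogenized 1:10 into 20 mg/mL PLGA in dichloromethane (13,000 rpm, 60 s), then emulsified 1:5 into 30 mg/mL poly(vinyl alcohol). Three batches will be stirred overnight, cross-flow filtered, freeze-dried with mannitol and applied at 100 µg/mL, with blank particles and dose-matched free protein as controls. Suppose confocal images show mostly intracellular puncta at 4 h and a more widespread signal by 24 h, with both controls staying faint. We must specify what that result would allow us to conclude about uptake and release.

Your controls deal with two obvious alternatives. Faint blanks exclude appreciable particle or cell autofluorescence, and faint free protein makes it unlikely that cargo leaked into the medium and entered unaided.

Dichloromethane and shear could denature some of the protein while sparing its fluorescence. However, even substantial loss of binding activity would leave a description of fluorescence distribution valid, since you aren't measuring function.

The more relevant limit is that you follow the tag. Over 24 h, lysosomal digestion could liberate labelled fragments, and continued uptake could make crowded puncta look widespread. Either could contribute appreciably, so check optical sections at matched, unsaturated settings for signal between the puncta. Neither undermines the evidence for uptake.

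You could conclude that the particles increase cellular delivery of the labelled cargo over free protein, with an early punctate pattern typical of endocytosis and a later redistribution consistent with release. That wording fits your descriptive aim. Claiming that intact, active protein reached the cytosol would additionally require evidence of its integrity, separation from particles and endosomes, and activity.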